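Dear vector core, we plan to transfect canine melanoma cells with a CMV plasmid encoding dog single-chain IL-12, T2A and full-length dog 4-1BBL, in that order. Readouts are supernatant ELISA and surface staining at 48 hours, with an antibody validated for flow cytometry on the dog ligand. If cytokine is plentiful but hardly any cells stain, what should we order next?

Species cross-reactivity is the usual concern with dog proteins, but your antibody's validation covers that.

We would look at the fact that one ribosome must make two products that enter the membrane system differently. Although they end up as separate chains, the routing of the first may affect the second. Your IL-12 passes wholly into the ER, whereas 4-1BBL is a type II protein and must leave its N-terminus in the cytosol. Possibly a ribosome already committed to secretion inserts it badly, though the cause is unknown. With the mouse proteins, your order nearly abolishes display while sparing secretion. For the dog versions that is only a suspicion, but it could lead you to abandon a perfectly good ligand sequence.

Order the reverse construct, since the type II protein should go first by default. We would put full-length 4-1BBL directly after the Kozak sequence, with its signal anchor, no added signal peptide and no stop codon. T2A follows, leaving an extracellular remnant that you should accept, and then IL-12 with its signal peptide and the final stop. Compare both orders with separate plasmids at equal total DNA mass. At 48 hours, stain intact cells, run the ELISA, and reject any order that loses either product.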